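An inhibitor that does nothing after an hour with crude cell membranes is easily dismissed as inactive. Yet it may work when added together with the substrates. Other enzymes in the membranes possibly destroy it during the preliminary incubation.

A drug metabolite missing from extensively processed plasma is just as easily declared absent from the circulation. It may be detectable in a freshly thawed portion, having probably decomposed during the longer preparation. Both readings overlook what happened before the measurement began.

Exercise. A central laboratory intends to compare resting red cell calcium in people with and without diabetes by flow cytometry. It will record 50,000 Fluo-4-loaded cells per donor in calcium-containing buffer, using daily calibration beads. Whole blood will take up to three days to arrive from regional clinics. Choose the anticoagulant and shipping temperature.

Solution. Transit is this assay's preliminary incubation, and the perishable component is the cells' energy supply. Under the microscope, cells from warm heparin or EDTA can show raised calcium, probably because they are depleted and leaky. Suspect the same upward error in cytometry, where it could create or conceal a group difference.

The inhibitor's wait can simply be dropped, but this journey cannot, so the cells need preserving. Choose properly filled citrate-phosphate-dextrose-adenine (CPDA) tubes at 4°C. Binding plasma calcium and slowing the pumps seem small costs beside losing fuel and membrane integrity. By microscopy, chelators leave fresh baselines nearly unchanged, and either chilling or CPDA can maintain them for 72 hours.

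Results differ among laboratories, and transfer to cytometry is untested. Run blood from both groups fresh and daily for three days, shaking it intermittently, and set the delivery limit where drift remains minor relative to the expected difference.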